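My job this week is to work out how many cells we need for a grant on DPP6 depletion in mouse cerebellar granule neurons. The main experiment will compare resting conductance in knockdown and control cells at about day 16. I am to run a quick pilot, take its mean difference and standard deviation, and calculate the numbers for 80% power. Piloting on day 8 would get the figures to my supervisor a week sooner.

The calculation needs the effect at the age we will actually study, and day 8 won't supply it. This knockdown changes resting conductance much less at 8–10 days than at two weeks, probably because the younger neurons are electrically immature. Controls from the same day would give me a fair estimate of the wrong quantity.

That error gets squared. For a two-sided 5% test at 80% power, cells per group are roughly n = 16s²/d², where s is the standard deviation and d is the difference in means. For the same scatter, halving d quadruples n. I could end up requesting far too many mice, or calling a feasible experiment hopeless. I can't just apply a correction factor, since the early gap is a poor predictor of the late one.

So I'll take both d and s from control and knockdown cells at days 14–18, drawing on several preparations and allowing for clustering within them. I'll tell my supervisor to expect the figures a week later, and centre the pilot on day 16.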